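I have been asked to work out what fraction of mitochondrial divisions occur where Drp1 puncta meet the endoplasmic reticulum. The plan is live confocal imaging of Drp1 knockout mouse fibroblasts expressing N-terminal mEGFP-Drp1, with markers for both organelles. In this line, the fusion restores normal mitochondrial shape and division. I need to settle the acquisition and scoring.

The tag deserves a moment's thought. With purified human isoform 3 on cardiolipin membranes, GFP at either end impairs Drp1, and Alexa 488 maleimide on native cysteines removes nearly all lipid stimulation of its GTPase. Those results aren't uniform among labs, so for reconstitution I'd check any probe on its own for binding and stimulation.

My measurement, though, takes place in the very cells where this fusion restores division. Whatever allows it to work there, it supports the event I'm counting, and a liposome assay wouldn't change my choice.

I'll record all three channels every few seconds at 37 °C, keeping illumination low. I'll identify divisions in the mitochondrial channel first, requiring the daughters to stay apart. Then I'll inspect the preceding frames for a Drp1 punctum and an ER crossing at each site. For each cell, I'll divide events showing both by all events, and compare ER overlap at random mitochondrial positions to judge coincidence.

I'm booking the confocal and using the line as it is.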